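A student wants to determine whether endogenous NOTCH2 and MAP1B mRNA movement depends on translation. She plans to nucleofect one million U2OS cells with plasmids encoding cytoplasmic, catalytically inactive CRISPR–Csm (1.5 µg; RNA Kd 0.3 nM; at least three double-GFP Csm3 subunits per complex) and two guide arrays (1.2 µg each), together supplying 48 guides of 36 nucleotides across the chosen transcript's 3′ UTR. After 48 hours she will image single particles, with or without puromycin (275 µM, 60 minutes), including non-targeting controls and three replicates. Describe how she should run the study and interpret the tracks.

Let's follow the label from plasmid to track. The arrays are processed into guides, which load into Csm complexes and bind the 3′ UTR without cutting it. Full occupancy gives at least 288 GFPs per transcript, so even partial occupancy should stand out against diffuse, unbound complexes. Non-targeting cells tell us whether aggregates also make spots.

Could that coat change the RNA's fate? It might mask regulatory sites or protect a 3′ fragment that we would mistake for a message. However, the complexes sit downstream of the stop codon, away from elongating ribosomes, and inactive Csm generates no fragments itself. To mislead us, fragments or silenced messages would have to form a substantial share of the spots, which tight binding alone does not imply. We can check that spots coincide with coding-region smFISH, and that RNA counts, location and protein output match non-targeting cells.

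The label also adds many megadaltons, so absolute diffusion may be slower than native. That drag is present in both conditions, though, and is unlikely to hide the difference between tethered and free RNA.

Next, puromycin releases nascent chains and dismantles polysomes, leaving our label attached. This dose should act within minutes. By an hour, some released RNA may enter granules, so we should image early too and score bright, merged spots separately.

She can therefore proceed as planned, imaging moderately expressing cells at roughly ten frames per second with matched vehicle controls. We classify tracks as confined, diffusive or directed, and compare fractions, diffusion coefficients and run lengths per cell. NOTCH2 encodes a membrane protein, so we expect a slow, ER-anchored population that becomes mobile with puromycin, indicating translation-dependent tethering. MAP1B encodes a cytosolic protein, so we look for directed runs and peripheral enrichment. If runs persist with puromycin, transport does not require ongoing translation, even if ribosome loss speeds diffusion between runs.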